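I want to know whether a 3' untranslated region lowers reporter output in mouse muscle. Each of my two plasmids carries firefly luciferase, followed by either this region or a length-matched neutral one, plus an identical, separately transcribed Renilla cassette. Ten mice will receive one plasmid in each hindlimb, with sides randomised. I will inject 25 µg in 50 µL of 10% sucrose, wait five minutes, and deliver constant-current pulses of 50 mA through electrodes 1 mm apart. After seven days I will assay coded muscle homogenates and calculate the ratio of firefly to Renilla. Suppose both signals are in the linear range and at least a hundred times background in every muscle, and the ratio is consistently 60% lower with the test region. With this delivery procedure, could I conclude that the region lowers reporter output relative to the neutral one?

Your delivery conditions could make uptake quite uneven. Ten per cent sucrose is roughly isotonic, but it conducts poorly, so the voltage needed to drive 50 mA will depend on how much it has mixed with tissue fluid. During the five-minute wait, some plasmid will spread away, leak along the needle track or be degraded. Electrodes only 1 mm apart will then reach just part of a 50 µL injection, and may injure the fibres nearest them.

Could any of that lower firefly relative to Renilla for just one construct? Both genes are on the same molecule, so plasmid that never enters a fibre takes both reporters with it, and a fibre that dies stops making both. The plasmids are matched in length and should be delivered alike. Randomising sides deals with any tendency to inject one leg better, and DNA escaping into the circulation is unlikely to be expressed appreciably in the opposite limb. If it were, it would shrink your difference.

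Injury could change the microRNAs and binding proteins present at day seven, when muscle may still be regenerating. Both constructs meet that same environment, though, so a different response to it would still be an effect of the region. It only means that the size of the effect might differ in undisturbed muscle.

Your supposed readings also show that enough tissue survived and expressed the DNA. At a hundred times background and within the linear range, neither background subtraction nor saturation could plausibly create a 60% gap, and coding protects against handling the homogenates differently. For Renilla alone to explain it, the region would have to raise expression from a separate, identical cassette two and a half times while sparing firefly, which is much less likely than an effect on the transcript that carries it.

So yes, with that result consistent across ten mice, you could confidently conclude that the region lowers reporter output relative to the neutral one in electroporated muscle. I would keep your delivery procedure.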